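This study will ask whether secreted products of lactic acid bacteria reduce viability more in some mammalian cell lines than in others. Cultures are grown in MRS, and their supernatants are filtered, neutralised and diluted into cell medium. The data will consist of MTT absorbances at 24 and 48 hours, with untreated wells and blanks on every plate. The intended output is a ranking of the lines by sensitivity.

Each absorbance arises from cells responding to two things together, the bacterial products and the broth that carries them. Broth tolerance can differ tenfold: about 3% MRS can halve the BEAS-2B signal in 24 hours, against roughly 30% for H69. Ranking lines at one customary dose could therefore merely rank their broth tolerance. These values have limited support and will guide only the pilot.

We will first titrate sterile, pH-matched MRS alongside supernatant for every line and duration, since longer exposure lowers tolerance. Twofold dilutions will span 4% to 0.0625%, extending towards 40% for tolerant lines.

Viability will be computed as 100 × (treated − blank)/(untreated − blank). Each line's ceiling will be the highest broth concentration retaining 90% viability. Lines will be ranked on supernatant viability divided by matched broth viability, using only shared doses below every ceiling. Higher doses will be excluded from this ranking because badly damaged controls give unreliable ratios.

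Both curves will also be plotted relative to untreated cells. Where they overlap, we will report that no toxicity beyond the broth's was shown.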